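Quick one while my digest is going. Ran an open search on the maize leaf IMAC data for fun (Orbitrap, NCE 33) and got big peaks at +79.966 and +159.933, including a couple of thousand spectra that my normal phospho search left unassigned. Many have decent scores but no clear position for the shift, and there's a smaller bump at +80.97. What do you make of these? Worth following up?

Those are almost certainly singly and doubly phosphorylated peptides, and they're worth an afternoon's re-search. The +80.97 bump fits one phosphate plus a carbon-13 isotope (80.970), where the wrong peak was picked as monoisotopic.

The likeliest reason your normal search missed them is that the phosphate fell off during HCD. That search expects fragments spanning the site to keep it, whereas an open search can identify the peptide from unshifted fragments alone. This also explains good scores with no clear position. Open ten or twenty of the best spectra and look for precursor losses of 97.977 Da, and for b and y ions at their unmodified masses or 18.011 Da below them.

If you see that, run MSFragger in labile mode with offsets of 0, 79.96633, 159.93266 and 239.89899 on STY, delta mass localisation on, a fragment remainder of -18.01056, and isotope errors of 0/1/2. Start with variable phospho off, because once most phosphates fall off, offsets alone tend to find more matches, even for multiply phosphorylated peptides. That applies from about NCE 35 and is less certain at 33, so try one file both ways, allowing three phosphates in total in each. MaxQuant, which scores phosphate losses by default, makes a good cross-check. If the fragments mostly retain their phosphate instead, compare the open and normal searches' settings, especially isotope errors, modifications per peptide, missed cleavages and database.

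Judge the gain by new unique phosphopeptides at 1% FDR, since many of those spectra may be repeats of peptides you already have. Check the decoy rate among the newly assigned spectra too, as the overall FDR can hide a worse subset. The search can't place multiple sites from a summed offset, so report mass shifts as variable modifications and run PTMProphet in lability mode, omitting the phosphoric acid loss, which water loss mimics. Keep sites with localisation probability of at least 0.75, and report the rest as phosphopeptides with an unresolved site.

Sulfation also gives a shift that won't localise, but at +79.957 it is 9.5 mDa lighter, so a well-calibrated peak at +79.966 argues against it. I'd only revisit that for individual tyrosine-containing peptides that consistently measure light.

For the digest you have going, try one injection with stepped NCE around 25, 28 and 32 against your usual 33. If a particular site matters and still won't localise, targeted EThcD is the best next step.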